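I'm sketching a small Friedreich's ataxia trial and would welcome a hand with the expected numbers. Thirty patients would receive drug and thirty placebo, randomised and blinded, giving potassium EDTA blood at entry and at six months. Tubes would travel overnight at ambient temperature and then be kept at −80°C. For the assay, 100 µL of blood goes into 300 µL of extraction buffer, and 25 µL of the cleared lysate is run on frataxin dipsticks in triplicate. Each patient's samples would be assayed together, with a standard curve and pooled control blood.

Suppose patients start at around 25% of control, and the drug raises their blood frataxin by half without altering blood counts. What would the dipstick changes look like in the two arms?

A rise of half takes frataxin from 25% to 37.5% of control, so the question is whether sampling could hide or mimic 12.5 percentage points.

The day of the draw is one possibility. However, much of whole-blood frataxin resides in red cells, which circulate for about four months and smooth out daily variation. Fluctuations would need to approach the baseline value itself to obscure the group difference, which is implausible, and they would affect both arms alike. Six months also allows red cells to turn over.

Handling is another, since entry samples spend longer frozen. Yet loss at −80°C should be slight, overnight shipping is common to both visits, and any systematic drift would appear in the placebo arm too.

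The drug arm should therefore rise from about 25% to 37–38% of control, while placebo stays near 25%, with values read from the standard curve within its working range. Assuming a rough per-visit variability of 15%, individual changes would scatter with a standard deviation of 5–7 points, plus any variation in drug response. With thirty per arm, the difference would be about 12.5 points with a 95% interval of roughly ±3, which is clearly detectable despite some overlap between individuals.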